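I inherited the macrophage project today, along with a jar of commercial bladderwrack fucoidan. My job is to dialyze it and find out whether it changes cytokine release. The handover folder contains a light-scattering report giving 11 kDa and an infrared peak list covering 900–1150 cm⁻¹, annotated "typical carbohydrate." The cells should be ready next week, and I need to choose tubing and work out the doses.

Nothing in that folder measures fucose or sulfate. Even mannitol absorbs in that infrared window, and a powder with no fucoidan can return a respectable light-scattering size. I could spend the week dialyzing a jar that has no polymer to retain.

I'll start with a full spectrum of the untouched powder. If there is no sulfate band around 1210–1260 cm⁻¹, I should be worried.

Then I'll heat 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, dry it, redissolve it and filter it. That goes for anion-exchange chromatography with pulsed amperometric detection, with standards for fucose, glucose, mannitol and uronic acids. I need fucose per gram of powder, because a large share of very little sugar would mislead me.

Combustion analysis will give me sulfates per sugar as 2.25 × (%S/%C), provided the residues have six carbons and all the sulfur is bound sulfate.

If the tests agree on substantial fucose and sulfate, I'll order tubing and set doses, though activity remains an open question. If either is absent, I'll get another lot and check that one too.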